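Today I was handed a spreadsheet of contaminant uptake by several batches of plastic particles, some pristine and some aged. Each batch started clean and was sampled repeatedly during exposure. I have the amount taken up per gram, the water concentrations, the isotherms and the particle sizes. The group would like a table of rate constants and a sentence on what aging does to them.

Most people would reach for q = qe[1 − exp(−kt)], and it would probably look fine. But flux is elevated for minutes to hours while diffusion layers build inside the polymer. That equation compensates with a k up to about ten times too high. Each batch gets its own bias, so I could report the aging effect backwards.

First I'll check that sampling runs from the earliest minutes to the plateau, without which k and qe may be unidentifiable. I also need linear isotherms and depletion under 10%, or the equations must change.

Then I'll fit q = qe − (qe − q0)exp(−kt), with q0 free and every (0,0) row removed. The particles really were clean, but q0 stands for quick early uptake, and keeping the origin would largely undo the correction.

Next I'll fit the transient itself, integrating dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] numerically from q(0) = 0. All four parameters stay positive. I'll borrow starting qe and k from the previous fit, try a spread of relaxation times τ, and start the initial rate r0 near q0/τ.

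I'll choose by errors, early residuals and stability across starts. The transient model wins if it reproducibly removes systematic misfit. If sampling missed the transient, I'll keep the free intercept. If q0 is negligible and the constants agree, the ordinary fit will do. If I can't tell, I'll give the range.

My table will list k, τ, K = qe/Cw and ku = K·k separately, with loading and water concentration Cw both per unit mass. Aging could strengthen partitioning enough to raise ku while k falls.

For spheres of radius a limited by internal diffusion, I'll calculate the layer thickness δ = akτ/3 and diffusion coefficient D = δ²/τ. Extra parameters flatter any fit, and this model has little outside validation, so I'll confirm δ is well below a and compare D with any independent values.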